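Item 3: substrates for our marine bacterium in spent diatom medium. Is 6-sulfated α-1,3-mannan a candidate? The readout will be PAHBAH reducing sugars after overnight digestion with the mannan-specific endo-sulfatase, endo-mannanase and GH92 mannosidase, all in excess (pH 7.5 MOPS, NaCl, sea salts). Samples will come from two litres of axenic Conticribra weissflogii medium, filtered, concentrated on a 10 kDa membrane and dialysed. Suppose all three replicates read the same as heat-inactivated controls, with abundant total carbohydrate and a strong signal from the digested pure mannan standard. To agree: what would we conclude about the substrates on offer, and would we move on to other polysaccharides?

The pure standard shows that the three enzymes work in the assay buffer, and the heat-inactivated controls establish the background from sample and protein. Neither shows that the enzymes work in the presence of concentrated diatom exudate. Abundant total carbohydrate does not close that gap, since it says nothing about which polymers are present.

Several explanations for a false negative are unlikely. Dialysis removes small inhibitors and free sugars that would raise the PAHBAH background, and the defined buffer supplies a suitable pH and salts. The culture is axenic, so bacteria have not already eaten the mannan. Short fragments could pass through the membrane, which limits the conclusion to larger material, but a long sulfated polymer should mostly be retained.

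The trouble is what is retained with it. Diatoms release other anionic polysaccharides, including sulfated fucose-rich polymers, and a 10 kDa membrane concentrates these alongside any mannan. They could bind or inhibit an enzyme that recognises a sulfated chain, or trap the mannan in aggregates once sea salts supply divalent cations. If the sulfatase is blocked, the hydrolases may have little to cut, and all three replicates would match their controls. An enzyme excess defined on pure substrate does not guarantee an excess in this mixture. Inhibition is only a risk, but it predicts exactly the same readings as absence, and the bacterium might still use mannan that the assay misses.

I would therefore conclude only that no digestible mannan was detected, and keep it as a candidate for one more experiment. Add a modest amount of pure mannan to the concentrate, let it equilibrate, and compare the added signal after digestion with that from the same amount in buffer. If recovery is good, this mannan is unlikely to be a major substrate in the retained fraction, and we should move on to other polysaccharides. If recovery is poor, separate the concentrate by anion exchange, desalt the fractions and assay them with and without the spike before deciding.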